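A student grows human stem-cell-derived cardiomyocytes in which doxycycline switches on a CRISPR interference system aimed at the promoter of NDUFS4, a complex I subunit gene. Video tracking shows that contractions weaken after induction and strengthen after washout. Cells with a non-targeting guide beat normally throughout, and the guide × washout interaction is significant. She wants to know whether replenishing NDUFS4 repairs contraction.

**1. Does the interaction answer her question?**

No. Washout lets NDUFS4 return and simultaneously lifts doxycycline's inhibition of mitochondrial translation. Cells short of complex I may suffer from a dose that healthy cells tolerate. Relief from the drug would then help only the targeted cells, producing the same interaction as true rescue. She has shown that the induced weakness is reversible, but its reversal has two possible causes.

**2. Which experiment would answer it?**

She should put the protein back while holding doxycycline constant. First she needs a transgene that escapes silencing. An shRNA would require a recoded cDNA, whereas here she can use a different promoter and omit the guide's target site. She should then titrate the vector until NDUFS4 is close to its level in uninduced cells.

Once contractions weaken, she should randomize wells, balanced for contraction strength, to NDUFS4 vector or empty vector, with identical doxycycline in both. This is the deciding comparison. Alongside it belong washout wells, drug-treated non-targeting cells, uninduced cells, and healthy cells given the vector to test for toxicity. She should follow contraction throughout, sampling protein, complex I activity and cell counts at baseline, early in recovery and at the end.

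**3. How should she read the outcome?**

Stronger beating with the transgene, despite the drug, supports rescue by NDUFS4. Improvement confined to washout, especially ahead of the protein's return, suggests that doxycycline was part of the problem. A failed rescue also calls for checking transduction, excess expression and prior cell death.

She should not assume that her cells are drug-sensitive, since the idea rests on limited mouse evidence and findings differ among labs. She can test it by adding doxycycline to cardiomyocytes depleted of NDUFS4 by a constitutive system.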